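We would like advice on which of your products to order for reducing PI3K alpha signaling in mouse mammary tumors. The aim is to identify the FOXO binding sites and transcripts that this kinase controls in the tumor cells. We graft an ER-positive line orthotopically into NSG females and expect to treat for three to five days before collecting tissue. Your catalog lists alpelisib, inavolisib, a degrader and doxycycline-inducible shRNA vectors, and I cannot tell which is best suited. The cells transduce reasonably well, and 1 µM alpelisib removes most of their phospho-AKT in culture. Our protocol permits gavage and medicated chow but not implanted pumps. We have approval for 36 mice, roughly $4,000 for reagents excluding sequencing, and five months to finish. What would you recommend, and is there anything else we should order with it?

I'd order alpelisib. It already works in your cells, is well characterized orally in mice and acts quickly enough to catch direct FOXO responses. Start at 25 to 50 mg/kg daily by gavage in 0.5% methylcellulose. About 250 mg covers the study with overage.

The main catch is that systemic PI3K alpha inhibition raises glucose and insulin, which can reactivate tumor signaling and change transcripts that you might wrongly credit to the kinase. The rebound varies and may not matter in your model, so check it first. Use about nine mice to compare vehicle with collection two and six hours after dosing, measuring glucose, insulin and tumor phospho-AKT. Then run eight to ten per arm at the better time, saving plasma at harvest and keeping the remaining mice for failed grafts.

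Inavolisib is more potent but shares the insulin problem, so agreement between the two drugs wouldn't rule out an insulin effect. A degrader would need its own dosing workup. Inducible shRNA with doxycycline chow is the best fallback if rebound persists or you need to prove the effect is intrinsic to tumor cells. Allow six to eight weeks to validate two hairpins and a control.

Also order a ChIP-validated antibody for FOXO1 or FOXO3, whichever your line expresses, antibodies for phospho-AKT, total AKT and phospho-FOXO, glucose strips and a mouse insulin ELISA. Add estradiol if your line needs it and your protocol covers it. That should fit your budget.

Test the FOXO ChIP on treated cultures while the tumors grow, since it is the step likeliest to fail, and split each tumor for ChIP, RNA and protein.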